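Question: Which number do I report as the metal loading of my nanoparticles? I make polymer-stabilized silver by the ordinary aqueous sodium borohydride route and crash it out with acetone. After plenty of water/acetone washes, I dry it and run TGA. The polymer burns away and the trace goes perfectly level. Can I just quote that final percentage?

Best answer: Quote it only as a ceiling. Your reductant leaves sodium borate, which is poorly soluble in acetone-rich liquid, so each wash may dissolve it and drop it straight back into the pellet. It also survives TGA, giving an equally level trace. Something like a fifth of the crystalline material can be salt, but that rests on little evidence, so check your own batch. Digest a known mass in nitric acid, measure silver by plasma emission spectroscopy, and report silver mass divided by powder mass. For a cleaner product, dialyze against water and measure again.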